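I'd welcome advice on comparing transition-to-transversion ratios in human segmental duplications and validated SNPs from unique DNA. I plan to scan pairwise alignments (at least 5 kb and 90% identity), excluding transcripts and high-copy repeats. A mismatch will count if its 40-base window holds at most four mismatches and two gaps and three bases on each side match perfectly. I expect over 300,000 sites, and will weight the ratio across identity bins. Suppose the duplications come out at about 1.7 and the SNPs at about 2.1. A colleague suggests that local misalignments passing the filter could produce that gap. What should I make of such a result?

Let's work out how much misalignment we would need. Ratios of 2.1 and 1.7 mean about 68% and 63% transitions. Randomly paired mismatching bases give about 33%, so roughly 14% of our sites, over 40,000, would have to be false.

Could that many pass? We have long alignments, no high-copy repeats, windows around 90% identical or better, and perfect flanks. Some errors will survive near indels and short tandem repeats, but one site in seven is implausible. We can check by excluding windows with any gap, which should barely move the ratio.

We should also consider age, since duplicates have generally diverged for much longer than alleles. Repeated hits hide transitions, particularly at fast-mutating CpGs, and our filter can reject clustered changes. That could contribute a real share of the gap in the most divergent bins, so we should inspect the bins separately, with and without CpG sites.

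We can therefore take the lower ratio as a real feature of differences between duplicate copies, with misalignment a minor contributor at most. It does not by itself establish a different mutational process, although persistence in the youngest bins would favour differences in mutation, composition or gene conversion over age.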